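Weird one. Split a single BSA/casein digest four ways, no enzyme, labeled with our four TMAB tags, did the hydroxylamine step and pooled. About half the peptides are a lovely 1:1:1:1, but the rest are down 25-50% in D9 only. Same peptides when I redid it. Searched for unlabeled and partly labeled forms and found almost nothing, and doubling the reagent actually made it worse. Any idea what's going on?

My bet is that impurities in your D9 reagent are iodinating tyrosine and histidine, and possibly cyanylating free cysteine. TMAB is usually made with methyl iodide, and leftover iodide can oxidize to reactive iodine. These reactions move part of the D9 signal to another mass, and more reagent makes it worse.

Check whether the low peptides contain those residues, then look in your existing data for these additions to the D9 form:

- Gains of 125.90 or 251.79 Da, usually eluting later, confirm iodination, which hydroxylamine won't reverse. A gain of 25.00 Da on cysteine indicates cyanylation. For either, replace that batch.
- An extra D9 tag, about 136.16 Da, means tyrosine esters survived the hydroxylamine step. This is plausible because you treated the tubes separately, though less likely twice in the same channel. Retreat with fresh hydroxylamine at pH 9, preferably after pooling.
- A gain of 15.99 Da, with losses tracking methionine or tryptophan instead, indicates an oxidizing contaminant and also calls for new reagent.

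If none appears, run an open search on digest labeled with D9 alone.

When remaking D9, exchange the precursor's iodide for chloride before making the NHS ester, recrystallize, and repeat your four-way test. Meanwhile, return to the original reagent amount and use the other three channels. Exclude every peptide containing tyrosine, histidine or cysteine from quantification, including the unmodified form, since that is the one depleted and the loss varies too much for one correction factor. Readmit them only for channels that give equal signals and negligible side products in this test.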